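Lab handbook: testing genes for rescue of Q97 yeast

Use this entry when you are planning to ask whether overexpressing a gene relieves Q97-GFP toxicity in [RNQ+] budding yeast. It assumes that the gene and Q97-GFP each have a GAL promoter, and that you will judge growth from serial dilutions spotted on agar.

A working suppressor, even Hsp104, yields only scattered colonies when these cells go directly from lactate to galactose plates. Following a night in liquid galactose it yields uniform growth, whereas inactive genes still give no rescue. Step 3 therefore matters most.

1. **Start with new transformants from one [RNQ+] stock.** Include Hsp104 and empty vector. Cells lacking Rnq1 aggregates resist Q97 better, so mixed strain histories can mimic suppression.
2. **Grow without induction.** Use selective minimal medium with 0.67% yeast nitrogen base and 2% lactate at 30°C.
3. **Put part of every culture in 2% galactose overnight.** Include the controls, and hold the rest in lactate for comparison. Do not stretch this into days of passaging, because even wild-type cells gain soluble Rnq1 in galactose.
4. **Match densities and spot tenfold dilutions.** Galactose plates report rescue, and glucose plates reveal unequal loading.
5. **Try both routes on the controls and one candidate first.** Use preinduction when only that route gives even rescue and the vector remains inhibited. Omit it when direct rescue is already even. If the vector grows, investigate Q97 expression and Rnq1 state. If Hsp104 works by neither route, investigate its expression and the length of induction. When there is no time for a pilot, preinduce.
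6. **Call hits against the preinduced vector.** Look for stronger growth at the same dilution. A full spot shows rescue without revealing what proportion of the starting culture was protected.
7. **Count the colonies on any direct spots.** Set each count beside the vector's. Such colonies turn up only with certain genes, and treating them as chance escapers throws away hits.
8. **Confirm each hit.** Retransform to tie the effect to the plasmid, and check that Q97-GFP is still made. Record the gene as a suppressor when it passes both tests.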